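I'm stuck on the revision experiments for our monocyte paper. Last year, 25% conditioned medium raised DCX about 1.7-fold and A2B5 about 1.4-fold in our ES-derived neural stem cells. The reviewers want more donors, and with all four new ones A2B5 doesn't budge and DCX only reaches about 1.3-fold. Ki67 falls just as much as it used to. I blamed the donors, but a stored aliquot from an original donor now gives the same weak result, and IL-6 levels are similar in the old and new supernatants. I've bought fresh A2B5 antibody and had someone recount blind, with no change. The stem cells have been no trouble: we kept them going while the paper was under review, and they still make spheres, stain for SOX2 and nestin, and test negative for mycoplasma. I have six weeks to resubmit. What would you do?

I'd thaw an early-passage vial today. Your stem cells have probably drifted during continuous culture, which would explain why the original supernatant also underperforms. By passages 20 to 30, the A2B5 response can vanish and the DCX response shrink while Ki67 still falls, though the timing may vary by line. Spheres, SOX2 and nestin don't establish unchanged differentiation potential.

- Spend two weeks recovering and banking cells near the original passage, ideally below 10.
- Compare them with current cells using original supernatant at 25%, control medium and a differentiation positive control. Keep last year's base medium, since switching can also mask differentiation. Include all four new donors to save time.
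- If the response returns, complete three independent runs, report the passage range and dependence, and send both stocks for karyotyping.
- If both respond weakly, test changed supplement, growth factor and coating lots, plus fresh supernatant.

If you have no early vials, request some now and ask for an extension. Should the effect stay smaller, report that.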